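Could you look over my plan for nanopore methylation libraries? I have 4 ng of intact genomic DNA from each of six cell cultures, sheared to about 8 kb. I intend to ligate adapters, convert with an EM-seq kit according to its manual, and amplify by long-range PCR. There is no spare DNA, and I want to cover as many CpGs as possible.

Every read descends from a strand that stayed unbroken between its adapters. The usual denaturation, 20% formamide at 85 °C, probably breaks some long strands, and PCR cannot restore them.

For better yield, elute the TET2/BGT-protected DNA in 6.6 µL and add 13.4 µL formamide, making about 67%. Heat at 80 °C for 10 minutes and chill immediately. Add deamination reagents to 100 µL without a cleanup, since APOBEC tolerates the carryover. Complexity appears to improve too, but evidence is limited, so compare duplicates at matched depth using practice DNA.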